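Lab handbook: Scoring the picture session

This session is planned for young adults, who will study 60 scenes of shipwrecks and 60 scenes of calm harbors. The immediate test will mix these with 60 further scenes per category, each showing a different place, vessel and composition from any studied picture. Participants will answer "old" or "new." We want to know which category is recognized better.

Answers here arise from judging repeats against unrelated pictures. When young adults immediately judge lookalike scenes with a third option, "similar," scoring that answer favors emotional scenes and scoring "new" favors neutral ones. This session contains no lookalikes, so that conflict cannot arise.

1. Keep the two answers, because they cover both kinds of test picture.
2. For each person and category, subtract the proportion of unstudied pictures called "old" from that of repeats called "old," to allow for guessing.
3. Compare categories within participants, since everyone sees both, and report the recognition difference.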